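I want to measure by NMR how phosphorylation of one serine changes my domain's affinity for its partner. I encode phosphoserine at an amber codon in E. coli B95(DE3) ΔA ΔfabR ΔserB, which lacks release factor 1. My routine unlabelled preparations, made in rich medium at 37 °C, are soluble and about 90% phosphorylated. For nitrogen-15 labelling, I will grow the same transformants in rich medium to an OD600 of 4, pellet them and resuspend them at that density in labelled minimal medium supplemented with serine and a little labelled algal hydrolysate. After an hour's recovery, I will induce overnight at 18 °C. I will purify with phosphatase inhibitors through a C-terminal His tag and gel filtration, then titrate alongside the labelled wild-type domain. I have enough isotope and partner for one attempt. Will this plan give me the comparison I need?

Your comparison depends on the labelled protein actually carrying the phosphate, and your 90% figure comes from quite different growth conditions. Some of the risks are modest. Induction at 18 °C usually helps solubility, and phosphatase inhibitors should protect the protein during purification. Truncation at the amber codon is unlikely without release factor 1, and your C-terminal tag would exclude those fragments anyway. Unlabelled serine would weaken some signals, particularly from serine and glycine, but should leave plenty to follow.

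The serine has another effect, though. Deleting serB lets phosphoserine accumulate by blocking its conversion to serine, which is why you must supplement minimal medium. But serine inhibits SerA, the first enzyme of the pathway that makes phosphoserine. Rich medium contains serine too, so this need not be fatal, but you cannot assume the same balance in dense, cold cells after a change of medium. If charged suppressor tRNA runs short, ordinary tRNAs can misread the amber codon and insert residues such as glutamine. An overnight induction also gives cellular phosphatases longer to act, before your inhibitors are present.

Either route gives full-length, tagged protein without phosphate, which would pass through both columns with the protein you want. In the titration, the two forms would compete for partner and share many peaks, pulling the apparent affinity towards that of the unphosphorylated form. You could conclude that phosphorylation does little when much of your sample simply lacked it. Checking the labelled batch would reveal this, but only after the isotope was spent.

I cannot predict the fraction you will get, and with one attempt that uncertainty is too large to accept. Rehearse the exact protocol on a small scale with unlabelled ammonium chloride and hydrolysate, matching the density and aeration, and measure phosphorylation by intact mass. If it stays near 90%, go ahead, and check the labelled batch the same way before using any partner. If it falls, adjust the expression conditions while failures are still cheap.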